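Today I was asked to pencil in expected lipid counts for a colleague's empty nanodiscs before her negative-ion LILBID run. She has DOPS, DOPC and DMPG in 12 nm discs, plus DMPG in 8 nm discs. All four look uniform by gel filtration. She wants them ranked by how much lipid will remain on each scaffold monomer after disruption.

I am tempted to put DOPS first for its salt bridges, but anionic and hydrogen-bonding headgroups do not raise these counts. I should sort by chains first. The two dioleoyl samples should tie at the top, large DMPG discs should keep a little over half as much, and small DMPG discs should keep a few lipids fewer still. I would not predict that chain effect for PC.

The evidence is limited, so I will check at fixed laser energy, dividing each peak's extra half-height width over bare scaffold, in daltons, by the lipid mass.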